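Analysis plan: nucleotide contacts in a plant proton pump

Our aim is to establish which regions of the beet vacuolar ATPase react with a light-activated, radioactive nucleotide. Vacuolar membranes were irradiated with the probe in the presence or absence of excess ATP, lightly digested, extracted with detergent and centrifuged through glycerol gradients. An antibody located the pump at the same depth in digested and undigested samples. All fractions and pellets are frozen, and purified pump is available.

A cleaved complex can sediment almost normally after losing a strongly labeled piece in detergent. Evidence for such loss is limited, so we will test for it here.

Because the pump peak alone could omit a major contact, we will measure radioactivity and protein on gels of every fraction and pellet. All ATP-competable bands will be identified by mass spectrometry, including those near the top, where pump fragments could mingle with other nucleotide-binding proteins. Each fragment's competable counts will be corrected for loading and totaled. We will assign regions only after comparison with purified pump that has been labeled, digested and electrophoresed directly.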